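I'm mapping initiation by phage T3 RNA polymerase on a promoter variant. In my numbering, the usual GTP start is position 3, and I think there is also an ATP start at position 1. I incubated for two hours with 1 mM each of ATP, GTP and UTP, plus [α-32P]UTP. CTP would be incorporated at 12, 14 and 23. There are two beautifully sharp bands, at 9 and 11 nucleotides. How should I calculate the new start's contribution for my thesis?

Your first two CTP positions are two bases apart, and so are your starts. A chain from position 3 that gets past 12 will halt before 14 as a sharp 11-mer, exactly the size you expect from position 1. For now, the new start contributes somewhere between nothing and its apparent share.

First, write out all the lengths as p − s, where p is the stop and s the start. You should get 11, 13 and 22 for position 1, and 9, 11 and 20 for position 3.

Second, run a CTP-containing reaction next to the original. Suspect abortive synthesis for short bands that stay unchanged. Products above 11 without CTP show leakage, though it can occur without them.

Third, do the decisive experiment by replacing the UTP tracer with [γ-32P]GTP. This tags only 5′ ends, so a radioactive 11-mer contains RNA from the usual start. Set up a separate [γ-32P]ATP tube for the proposed start, remembering that a positive result does not make the band pure. Leave out phosphatase, and use inactive-enzyme controls because kinases can transfer either label.

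Fourth, correct the counts, keeping conditions identical between tracers. Call the GTP-labeled 11-mer/9-mer ratio r. In the UTP-labeled lane, divide the 9-mer signal by its labeled phosphate count to get S. Then D = S(1 + r) and U = (11-mer signal − rSn)/m, with n labeled phosphates in the read-through RNA and m in the upstream RNA. Report U/(U + D) if turnover is comparable and further read-through is negligible.

Fifth, see whether briefer reactions or cleaner stocks shrink the 11-mer's share. Misincorporation and trace CTP are both plausible, and I cannot predict the leak rate for your preparation.

If ATP labeling shows nothing, write that upstream initiation was not demonstrated. Unlabeled ATP could be swamping the tracer, or the start could need something present only in cells.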